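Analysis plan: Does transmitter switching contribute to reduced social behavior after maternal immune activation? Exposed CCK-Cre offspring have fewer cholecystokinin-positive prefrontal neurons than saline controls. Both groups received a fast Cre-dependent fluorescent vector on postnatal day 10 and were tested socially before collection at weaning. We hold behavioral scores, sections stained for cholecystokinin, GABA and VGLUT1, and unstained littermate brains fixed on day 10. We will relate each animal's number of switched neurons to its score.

Neurons that recently lost detectable marker transcript and protein can still contain enough Cre to activate a virus. Requiring cholecystokinin in every labeled cell would therefore remove switched neurons from our predictor and could hide an association.

1. We will establish access by staining the day 10 brains for Cre alongside cholecystokinin protein and, separately, transcript. Per animal, we will divide marker-negative Cre cells by all Cre cells. We will proceed if exposure raises this fraction while total Cre counts hold steady. This check is essential because evidence for retention is thin and its duration is unknown.

2. We will count all labeled neurons, then score those lacking cholecystokinin and GABA but expressing VGLUT1.

3. We will assess leak in Cre-negative animals, and death by apoptosis staining and total neuron counts.

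4. We will divide the excess of labeled, marker-negative cells over controls by labeling efficiency. A result below the regional fall in marker-positive cells will suggest incomplete capture.

5. We will regress social score on the efficiency-corrected switched count, accounting for treatment and litter.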